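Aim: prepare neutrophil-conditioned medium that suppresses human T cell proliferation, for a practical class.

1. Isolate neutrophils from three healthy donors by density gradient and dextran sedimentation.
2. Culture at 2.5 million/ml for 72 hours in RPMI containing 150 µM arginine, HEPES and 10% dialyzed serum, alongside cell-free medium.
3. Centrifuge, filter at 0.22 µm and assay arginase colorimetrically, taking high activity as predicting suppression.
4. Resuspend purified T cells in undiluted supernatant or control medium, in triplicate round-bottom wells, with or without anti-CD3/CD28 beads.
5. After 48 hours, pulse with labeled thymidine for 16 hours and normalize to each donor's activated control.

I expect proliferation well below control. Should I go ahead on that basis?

Your expectation depends on arginase escaping from the neutrophils and removing enough arginine to stall the T cells. Unstimulated neutrophils keep the enzyme in granules, so a short culture might release too little. Over 72 hours, however, most will die and lose membrane integrity, releasing their contents. Poor viability therefore helps here, and the soluble enzyme should pass through the filter.

A subtler risk is that the colorimetric assay overstates what happens in culture. Such assays usually use manganese activation, alkaline pH and abundant substrate, so a strong signal can coexist with slow activity in neutral medium. Against that, you have only 150 nmol of arginine per ml to remove. As a rough estimate, this requires an average of 0.035 nmol per minute per ml over three days, which is little to ask of 2.5 million arginase-rich cells, even working far below capacity. Depletion can also continue during the T cell culture.

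Arginine could be restored accidentally, but dialyzed serum contributes little, and resuspending the T cells in undiluted supernatant avoids adding fresh medium. The control might instead run short of nutrients, but 150 µM arginine is around the physiological level, and your cell-free medium accounts for aging during incubation. Filtration and purified T cells also largely remove the risk of live neutrophils interfering with the beads.

Dying neutrophils could release proteases that harm T cells, or nucleosides that compete with labeled thymidine. Serum antiproteases should limit the former, while the latter could exaggerate the fall in counts. These would matter more if you were claiming that arginase alone was responsible, but arginine starvation should by itself reduce proliferation substantially.

I would go ahead as planned. I am reasonably confident that proliferation will fall well below control, with some risk of weaker suppression from an individual donor, which your T cell assay will reveal directly.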